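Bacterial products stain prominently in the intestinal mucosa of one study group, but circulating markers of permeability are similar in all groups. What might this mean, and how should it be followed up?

Most likely, the products are being contained locally, by mucosal macrophages, draining nodes and liver. This may be normal for that group, especially if species, diet or housing differ. Alternatively, the staining is artefactual or the blood markers are missing a patchy leak.

- First, restain the groups together with isotype and no-primary controls, scoring only lamina propria, blind. Confirm with 16S in situ hybridisation.
- Compare with pretreatment or matched untreated tissue to establish the baseline.
- Look for injury with H&E, MPO and claudin-3, and for spread in liver and distant nodes.
- If doubt remains, measure permeability directly with oral sugar probes or an Ussing chamber.

Intact epithelium without distant spread supports containment, whereas breaches with neutrophils suggest damage that the blood tests missed.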